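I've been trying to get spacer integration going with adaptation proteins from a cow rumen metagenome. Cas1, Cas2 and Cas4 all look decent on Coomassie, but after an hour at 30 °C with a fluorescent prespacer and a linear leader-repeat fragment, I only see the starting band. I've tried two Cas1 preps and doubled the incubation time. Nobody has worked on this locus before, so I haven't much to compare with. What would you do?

My best bet is the reaction conditions. The rumen sits near 39 °C, so try that, comparing 10 mM MgCl2 with 2 mM MnCl2 in HEPES pH 7.5, 50 mM KCl and 1 mM DTT. Preincubate 1 µM Cas1, 0.5 µM Cas2 and 20 nM prespacer on ice for 30 minutes, then add 100 nM target.

Next I'd suspect the prespacer. Leave Cas4 out initially, since it can hold up integration when the PAM is wrong. Use pre-trimmed substrates matching your array's spacer length, with 3′ overhangs of 4, 5 or 7 nucleotides. Keep the dye off the 3′ ends, which must have free hydroxyls.

Third is the target, as you may have the wrong end of the array or need supercoiling. Clone a short array with about 200 bp of both flanks, and detect integration by PCR with prespacer and plasmid primers in both orientations. This is far more sensitive than fluorescence, but include a no-Cas1 control for artefacts.

I'd run both metals against those three prespacers on the plasmid first, then return to Cas4 and tailed substrates with the winner. At that stage, compare mixing everything together with giving about 5 µM Cas4 30 minutes alone with the prespacer. Cas1 can block trimming in type V-A (Cas12a) systems, whereas some type I Cas4s need it, so test both orders. If everything is blank, check complex formation by gel filtration, remove any tags and recheck the start codons. You could also add IHF if the contig looks proteobacterial.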